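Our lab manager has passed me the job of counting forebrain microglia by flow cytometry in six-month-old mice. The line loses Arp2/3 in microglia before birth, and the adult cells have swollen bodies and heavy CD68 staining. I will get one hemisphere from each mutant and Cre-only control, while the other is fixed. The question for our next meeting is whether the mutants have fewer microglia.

The tempting shortcut is to count CD11b-bright events and look for any missing cells at higher CD45. But I could then mistake marker loss for cell loss. Despite their reactive appearance, these microglia may still sit in the CD45-low band, with some bright for CD11b and others very dim.

So my count must begin without a CD11b requirement. I will keep viable CD45-positive singlets, reject CD3, CD19, Ly6C and Ly6G positives, and follow CD11b all the way down to the fluorescence-minus-one background. Requiring P2RY12 or TMEM119 could cause the same undercount. Should two CD45-low populations appear, I will add them for the total and list low/(low + high) and their marker intensities mouse by mouse.

The fixed hemispheres provide my check, which I need because this pattern has little replication. After testing IBA1 against nuclear PU.1 in both groups, I will count IBA1-positive cells, or parenchymal PU.1-positive cells if necessary, and only then score their CD11b. That separates absent cells from cells that have stopped staining.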